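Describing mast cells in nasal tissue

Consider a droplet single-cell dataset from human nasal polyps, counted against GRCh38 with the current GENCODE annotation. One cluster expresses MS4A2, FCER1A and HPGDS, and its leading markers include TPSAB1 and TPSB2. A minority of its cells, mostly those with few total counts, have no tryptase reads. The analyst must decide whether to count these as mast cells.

Scattered zeros are usually attributed to dropout, an explanation that fails when the annotation files a marker under another gene's name. Horse tryptase, for example, appears to be labelled RET in one annotation. A marker absent throughout its expected cluster therefore warrants checking the proteins encoded by any surprising top markers. Here, however, both tryptase genes lead the cluster under their own symbols, so their counts are where they belong. Treat the zeros as ordinary sampling losses, apply the usual quality filters, and classify the remaining cells by their combined markers.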